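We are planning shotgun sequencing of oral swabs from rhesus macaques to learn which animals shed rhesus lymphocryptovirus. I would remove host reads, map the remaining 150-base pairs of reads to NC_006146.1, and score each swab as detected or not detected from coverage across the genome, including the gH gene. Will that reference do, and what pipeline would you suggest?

That reference will do. It needs a second look when someone synthesises its gH for protein expression, because it has three extra base pairs near codon 614 relative to the same-strain clone PX501811, and that version reportedly expresses badly from mammalian constructs. You are identifying a virus from reads spread across its genome. A short in-frame difference might alter the alignment of a few reads, but it won't change that identification.

Trim adapters and poor-quality ends, subtract macaque reads, and map the remainder with a standard gapped aligner. Remove duplicates and discount repetitive or low-complexity regions, where pile-ups can mislead. For each swab, record both the number of confidently mapped fragments and how widely they are distributed. Set your detection threshold in advance, requiring support from several separate regions, and process extraction blanks alongside the samples. Search a selection of the mapped reads against a broad database to confirm that their best matches are to this virus.

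Build the index from NC_006146.1 and score the swabs as you intended.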